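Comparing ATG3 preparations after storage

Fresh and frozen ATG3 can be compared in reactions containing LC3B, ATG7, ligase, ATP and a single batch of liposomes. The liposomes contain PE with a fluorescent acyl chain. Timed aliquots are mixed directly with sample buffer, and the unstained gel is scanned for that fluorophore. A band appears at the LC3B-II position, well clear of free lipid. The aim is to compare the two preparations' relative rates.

Quantify the band directly from the whole reactions. Load equal volumes, subtract local background, keep the scan unsaturated, and divide the initial slope for frozen ATG3 by that for fresh ATG3.

With a protein stain, soluble AMPylated LC3B made by ATG7 can add to the signal at this position, which would justify pelleting the liposomes and checking a reaction without ATG3. In this assay, however, the signal comes from the attached lipid. The intermediate carries no lipid and is invisible in the scan, so no separation is needed.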